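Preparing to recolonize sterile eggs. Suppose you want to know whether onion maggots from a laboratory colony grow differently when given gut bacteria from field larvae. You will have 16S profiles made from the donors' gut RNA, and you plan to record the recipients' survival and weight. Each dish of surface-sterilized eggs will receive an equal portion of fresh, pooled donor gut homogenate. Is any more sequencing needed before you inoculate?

No more sequencing is needed. The type of profile matters when its percentages become a recipe for mixing cultured strains. In onion maggots, a mixture in roughly RNA-based proportions leaves fewer survivors than having no bacteria, whereas roughly DNA-based proportions give normal survival. Comparisons of DNA and RNA differ between labs, so anyone blending isolates should start from DNA and check the blend in their own host.

Your eggs, however, will receive homogenate. The whole community passes from donor to recipient, and no read count decides how much of any bacterium goes in. Sequencing DNA might change your description of the donors, but the liquid in the pipette would be exactly the same.

Keep the homogenate well mixed as you dispense it. Rear germ-free larvae and larvae with the colony's natural community alongside the recipients, so that you can interpret survival and weight. Report the donor profiles as RNA-based, and carry out the transfer as planned.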